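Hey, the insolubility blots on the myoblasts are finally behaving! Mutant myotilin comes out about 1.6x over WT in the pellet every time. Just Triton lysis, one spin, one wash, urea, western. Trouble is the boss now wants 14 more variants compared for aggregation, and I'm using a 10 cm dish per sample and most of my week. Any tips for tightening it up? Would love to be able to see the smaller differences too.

Check what you're pelleting first. Myotilin binds F-actin, which survives Triton, so variants that alter binding could mimic or mask aggregation. Try adding 1 M NaCl with DNase I, then two 0.5% sarkosyl washes (130,000 g, 45 minutes per spin). Adjust until actin is gone but a known aggregate remains, then retest your mutant.

For throughput, I'd move to a filter trap in a 96-well manifold. Grow cells in 12-well plates, lyse in your Triton buffer with Benzonase, equalise protein, and filter three twofold dilutions through 0.2 µm cellulose acetate. Washes must pass the same check, especially as SDS may dissolve myotilin aggregates. If none do, batch the harsher prep in six-well plates.

For smaller differences, normalise to total myotilin dotted on nitrocellulose, because expression level strongly affects aggregation. Put WT, your known mutant and untransfected cells on every membrane, use fluorescent detection, and run at least four independent transfections.

Differences near 1.2x will still be hard to call, so rank all 14 and confirm the interesting few by western on the harsher pellets.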